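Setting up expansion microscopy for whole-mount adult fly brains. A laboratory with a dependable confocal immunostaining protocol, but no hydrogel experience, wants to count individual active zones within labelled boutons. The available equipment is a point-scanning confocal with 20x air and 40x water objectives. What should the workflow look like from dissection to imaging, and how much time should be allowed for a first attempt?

I would use standard fourfold protein-retention expansion (proExM) after your existing stain. It gives roughly 70 nm lateral resolution, enough to separate most active zones. Allow a week for one run and three to four weeks to get reliable counts.

1. Dissect, fix and stain about ten brains as usual, using nc82 for Bruchpilot and an antibody against a sparse membrane label. Alexa 488 and 568 survive well, whereas Cy5 and Alexa 647 do not. Image a few brains before expansion.
2. Anchor overnight at room temperature in 0.1 mg/ml Acryloyl-X in PBS, then wash.
3. Prepare monomer containing 8.6% sodium acrylate, 2.5% acrylamide, 0.15% bisacrylamide and 2 M NaCl in PBS. Wear gloves, since acrylamide is neurotoxic, and reject strongly yellow acrylate.
4. On ice, add 0.01% 4-hydroxy-TEMPO, 0.2% TEMED and finally 0.2% APS. Soak the brains for 30 minutes at 4°C, then polymerise between coverslips with 0.3 mm spacers for two hours at 37°C in a humid box.
5. Trim asymmetrically to record orientation. Digest overnight at room temperature in 8 U/ml proteinase K in 50 mM Tris pH 8, 1 mM EDTA, 0.5% Triton and 1 M NaCl.
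6. Stain with DAPI to help find the transparent brains, expand in four 20-minute changes of water, and mount on polylysine-coated glass.
7. Navigate at 20x, then image at 40x with about 100 nm pixels and 0.4 µm steps. Measure expansion against your earlier images and count in 3D, checking some boutons by hand.

Working distance is the main trap. The expanded brain approaches a millimetre thick, while many 40x water lenses reach under 0.3 mm, so gel it with your target against the face you will image. For deep targets, section first or borrow a longer-reach lens.

Cast a blank gel beforehand to practise handling. If the brains tear, digest for longer. If they come out dim, increase the antibody concentration, or wash in PBS after step 5 and repeat both antibody incubations, since digestion can leave material for them to bind. Allow at least four extra days. This may not work for nc82 in whole brains, so check it against a once-stained gel.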